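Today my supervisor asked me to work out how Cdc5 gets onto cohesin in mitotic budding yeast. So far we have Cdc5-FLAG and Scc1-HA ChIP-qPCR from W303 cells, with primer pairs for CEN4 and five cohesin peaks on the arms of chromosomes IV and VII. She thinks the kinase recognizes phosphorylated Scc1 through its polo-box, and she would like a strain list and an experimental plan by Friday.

The choice of allele matters most. My first instinct is H641A/K643M, since losing the phosphate pincer wrecks phosphopeptide binding in vitro. On chromosomes, though, it leaves something like half to two-thirds of the signal, making docking look partly optional. Perhaps the intact cleft and multiple docking sites keep it attached, but that explanation is untested.

First, I'll build the cleft mutant W517F/V518A/L530A, which should remove nearly all recruitment. W517F/H641A/K643M gives me a second strong allele. The pincer mutant goes in only as a partial loss of function.

Second, cells can't grow on the triple cleft mutant, so I need a repressible wild-type copy, with each FLAG-tagged allele driven by the native promoter. I'll hold cells in G1, repress for about 30 minutes, then release into a G2/M block without lifting repression.

Third, I'll rely on the five arm peaks. Centromeres carry little Cdc5 relative to their cohesin, so CEN4 is a poor reporter. Using ChIP/input, the fraction retained at each peak is (mutant − untagged)/(wild type − untagged).

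Fourth, I'll blot for FLAG to check that protein levels match. Changing hydrophobic residues could still disturb folding, so lost signal won't by itself implicate phosphorylation.

Fifth, I'll test Scc1 by changing candidate serines and threonines to alanine in groups. Mutating just the Cdk consensus sites leaves recruitment intact. The group I must include is serines 183, 194, 195, 219 and 220, whose combined loss removes Cdc5 from cohesin sites. HA ChIP will tell me whether each variant still binds chromosomes.

The expected sizes rest on limited evidence, so I'll judge against my own controls. I won't propose a second pathway unless signal survives the cleft allele, and I'll restrict my conclusion to cohesin sites, because subtelomeric Cdc5 persists even in that mutant.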